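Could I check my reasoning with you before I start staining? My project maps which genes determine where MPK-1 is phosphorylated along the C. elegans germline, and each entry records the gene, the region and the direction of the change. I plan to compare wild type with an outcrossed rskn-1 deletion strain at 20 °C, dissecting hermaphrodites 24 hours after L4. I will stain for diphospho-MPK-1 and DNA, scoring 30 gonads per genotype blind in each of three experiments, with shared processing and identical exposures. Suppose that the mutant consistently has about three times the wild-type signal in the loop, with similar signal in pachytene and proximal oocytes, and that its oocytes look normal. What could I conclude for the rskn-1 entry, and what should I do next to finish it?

The obvious reading is that rskn-1 normally limits MPK-1 phosphorylation in the loop, where the wild-type signal falls between the pachytene and proximal oocyte peaks. Several alternatives deserve testing against the design.

A staining or imaging difference is unlikely. Processing and exposures are shared, scoring is blind, and the result recurs in three experiments. A general increase in brightness should also affect pachytene and proximal oocytes. Low wild-type loop signal makes the exact ratio sensitive to background, but an equal background added to both genotypes would shrink the ratio without changing its direction.

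Altered staging or oogenesis could shift the pattern, but matched ages, normal-looking oocytes and unchanged flanking signals argue against a gross disturbance. More total MPK-1 in the loop could underlie the increase, as could an effect from somatic tissue. Those are questions of mechanism, however, and neither would change an entry recording gene, region and direction.

The remaining alternative concerns the gene itself. Outcrossing removes most unlinked mutations, but closely linked ones can persist, and a deletion can disturb a neighbouring gene. Every replicate uses the same strain, so replication cannot exclude this. It is only a risk, and probably a modest one, since RSK kinases are ERK targets capable of negative feedback. It would nevertheless put the wrong gene in the map.

The result would support a provisional entry reading “rskn-1, loop, diphospho-MPK-1 increased about threefold on loss of function.” To finish it, the next step is rskn-1 RNAi in wild type alongside empty-vector controls, scored in the same way. The loop increase will probably recur, perhaps more weakly, which would secure the assignment. Because knockdown can be incomplete, a negative result would call for an independent allele before the entry is rejected.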